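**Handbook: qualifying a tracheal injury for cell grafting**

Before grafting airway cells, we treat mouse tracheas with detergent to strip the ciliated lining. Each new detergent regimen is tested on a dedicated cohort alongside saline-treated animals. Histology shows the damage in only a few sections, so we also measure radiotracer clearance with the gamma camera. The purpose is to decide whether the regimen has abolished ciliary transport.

Make this measurement immediately after euthanasia. In a breathing mouse, expired air maintains about half of normal clearance after stripping, and about 80% when cilia are present but immotile. A complete injury could therefore look inadequate. Airflow matters little in healthy airways and dominates in damaged ones, which rules out background subtraction.

1. Give a ketamine/xylazine overdose before any tracer, and confirm death. This stops airflow while leaving the airways intact.
2. Continue at once, using the same delay for every mouse, so that the tissue is equally fresh.
3. Hold the body horizontal at 37°C throughout. Tilting lets gravity move liquid, and cooling slows cilia.
4. Insert subcutaneous radioactive markers so that frames can be aligned.
5. Slowly deliver about 150 nL of technetium-99m sulfur colloid (about 10 µCi) near the bifurcation, taking care not to scrape the lining.
6. Begin imaging within about 30 seconds to catch the early movement. Record for 15 minutes, excluding the stomach so that its counts cannot interfere.
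7. Compute percent cleared as 100 × (1 − remaining counts/initial counts). Fit the initial slope, since clearance later slows. Five minutes usually suits, but confirm this from the saline curves.
8. Report 100 × injured slope/saline slope, using euthanized animals for both. Expect nearly zero if transport is abolished. Intermediate values may not be proportional to surviving ciliary function, and they say nothing about distal airways.
9. Validate the assay here, because findings vary among laboratories. Euthanized saline controls should approach the live rate, roughly 8–11% per minute depending on site, and euthanized mice with known immotile cilia should barely clear. If controls are slow, look for chilling, delay or cannula damage.
10. If total clearance also matters, add a separate breathing group. Fix the anesthetic and posture and log breathing rates, as all three can affect clearance in stripped airways.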